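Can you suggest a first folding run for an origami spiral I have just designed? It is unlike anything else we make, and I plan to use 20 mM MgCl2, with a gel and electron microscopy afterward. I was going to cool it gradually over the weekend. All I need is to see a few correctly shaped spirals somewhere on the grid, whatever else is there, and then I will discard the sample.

Your weekend ramp suits this job. Prolonged cooling becomes a drawback when you need pure monomers, because it can add many aggregates. You only need evidence that the spiral can fold, so aggregates will not spoil your answer. Its folding temperatures are also unknown, and a narrow guess could miss them and make a sound design look like a failure. Denature the mixture, cool slowly across the full range, and run it beside scaffold alone on a gel. Then image the leading band and the crude mixture, and accept correctly shaped spirals as your yes.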